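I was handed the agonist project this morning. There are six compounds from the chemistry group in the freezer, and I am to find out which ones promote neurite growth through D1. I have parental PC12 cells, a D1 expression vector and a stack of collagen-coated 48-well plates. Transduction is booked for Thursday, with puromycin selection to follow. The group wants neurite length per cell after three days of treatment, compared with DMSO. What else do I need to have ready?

I am about to put a dopamine receptor into cells that secrete dopamine. They will probably stimulate themselves, and puromycin will not cure that. In plain medium, my DMSO wells would fill with neurites and leave little room to see an agonist.

So I need 10 µM haloperidol in the medium from Thursday onward, through every passage and at plating. At that concentration it blocks D1. A day after plating, I will rinse it out thoroughly, since any residue would make the compounds look weak.

Rinsing also lets the cells' own dopamine act again. I will therefore switch to 10 µM reserpine, which depletes vesicular stores, and leave it in compound and DMSO wells for all 72 hours. Each response will be length per cell with reserpine and compound, minus that with reserpine and DMSO.

First I will pilot the washes and check that 10 µM SKF81297 brings neurites back under reserpine, because sick cells would also give a low baseline. The doses rest on one engineered line, so I will not promise a potency ranking.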